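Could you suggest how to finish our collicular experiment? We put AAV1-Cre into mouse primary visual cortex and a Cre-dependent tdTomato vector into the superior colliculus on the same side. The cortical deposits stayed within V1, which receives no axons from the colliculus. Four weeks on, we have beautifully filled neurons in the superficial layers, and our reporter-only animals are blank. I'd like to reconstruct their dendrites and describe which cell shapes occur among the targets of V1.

Labeling like yours arises when AAV1 travels down cortical axons and passes into postsynaptic cells, where Cre unlocks the reporter. If a target projects back, its neurons can also acquire virus retrogradely, and you would compare their distribution against bouton and retrograde tracer maps. Your collicular cells send nothing to V1, so that comparison is unnecessary.

Go ahead and reconstruct well-isolated neurons, classify their dendrites, and report them per mouse as putative V1 recipients. Success with this spread differs between labs, so check that the same shapes recur across your animals.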